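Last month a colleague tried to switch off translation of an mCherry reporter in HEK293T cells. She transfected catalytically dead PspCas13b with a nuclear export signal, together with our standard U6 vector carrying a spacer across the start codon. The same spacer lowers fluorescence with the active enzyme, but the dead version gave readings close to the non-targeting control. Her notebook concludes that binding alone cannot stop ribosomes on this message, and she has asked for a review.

Move the guide into a modified U1 cassette before drawing that conclusion. U6 transcripts stay largely in the nucleus, and tagging the protein for export does not fix this. A scarce cytoplasmic complex may still produce measurable cleavage, whereas blocking needs the start codon to stay occupied. U1 guides are capped and exported, so more of her existing protein can be loaded where translation occurs.

She should join roughly 400 bp of human U1 promoter, an adenosine at +1, her 30-nucleotide spacer, the direct repeat, the ten or so native downstream nucleotides, and the U1 3′ box. All of the snRNA body must go, including stem-loop 4 and the Sm site, which would send the RNA back into the nucleus.

She can then repeat the transfection with both cassettes, comparing each with a non-targeting guide from the same promoter. Stronger repression is likely, although its size depends on the reporter and has to be measured. Her present result does not show that this message resists blocking.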